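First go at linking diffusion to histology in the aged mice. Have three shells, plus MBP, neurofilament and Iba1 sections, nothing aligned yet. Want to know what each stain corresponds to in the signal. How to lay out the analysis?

I'll start with regions rather than voxels, with the mouse as the unit and one prediction written down per stain. None will map onto a single compartment. Neurofilament should come closest to the intra-axonal fraction. MBP should relate inversely to radial diffusivity and may track intra-axonal fraction too, but indirectly, since myelin water has mostly decayed at usual echo times. Iba1 is exploratory, perhaps against mean diffusivity, because microglia hold little of the water.

For the MRI, I'll denoise, correct for ringing and eddy currents, then fit the tensor to the lowest shell and a spherical mean model to all three. NODDI is the alternative if I want dispersion too, with diffusivity lowered if the brains were scanned fixed.

In QuPath, I'll measure area fraction for each stain, plus Iba1 cell density, blind to age and with consistent thresholds. MBP saturates in dense tracts, so I'll keep mean intensity too. Structure tensor analysis of the neurofilament sections adds fibre dispersion, which can change FA without any change in the amount of stain.

For alignment, I'll bring Allen atlas labels onto the MRI with ANTs and onto the sections with ABBA, then sample the genu, splenium, internal capsule, fimbria and cortex, avoiding edges. Hand-drawn regions will do if enlarged ventricles spoil the registration. Voxelwise alignment is only worth it if the pathology is patchy.

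Then I'll model each diffusion measure against each stain alone and all three together, with region as a fixed effect and mouse as a random one, keeping grey and white matter separate so anatomy doesn't drive the result. Age and staining batch go in if they vary. In white matter, I'll check dispersion against MBP and include it in the joint model, since dispersed areas can have less myelin, and dispersion tested alone can then look like axon loss. If MBP and neurofilament are tightly correlated, I'll report their shared contribution rather than force a split. First job is to take one mouse all the way through.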